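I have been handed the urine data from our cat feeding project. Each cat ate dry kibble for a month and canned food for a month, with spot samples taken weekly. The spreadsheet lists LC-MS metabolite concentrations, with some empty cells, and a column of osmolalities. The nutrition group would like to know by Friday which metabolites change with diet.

A reported concentration does not necessarily fall when urine gets thinner. Background signal, for instance, can stay put. Cats generally take in more water on canned food, so if osmolality halves, dividing by it would turn a steady background into a doubling that I would blame on diet.

I therefore need two things from each metabolite. It must be quantifiable in the thinnest urine, so I will inspect those peaks and tally results under the quantification limit by diet and week. Widespread failures mean exclusion or a restricted comparison, while scattered low values stay in with flags. Empty cells that are true nondetects get censored, since filling them with a constant would build the same artifact.

It must also follow osmolality. On logarithmic axes, I want raw concentration to show a slope near one, checked within diet and week as well as overall. Lacking a validated threshold, I will consider confidence intervals and assay precision. Flat compounds go on a separate, undivided sheet with my reasons.

For the rest, I will model log(concentration/osmolality).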